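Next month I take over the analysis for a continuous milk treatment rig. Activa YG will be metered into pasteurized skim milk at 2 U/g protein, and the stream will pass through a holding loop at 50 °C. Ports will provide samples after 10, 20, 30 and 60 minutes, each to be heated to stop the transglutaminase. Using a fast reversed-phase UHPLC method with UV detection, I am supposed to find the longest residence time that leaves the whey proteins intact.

My first instinct is to plot whey area against time and see where it drops. But a flat line could conceal a loss. With this preparation in pasteurized skim milk, at 1–3 U/g for 30 minutes at 50 °C, whey monomer bands fade with dose while RP-HPLC whey peaks can expand. My 30-minute port is very close to that case. The behaviour at other times, in flow and on this column remains open, so I'll start with a gel at every port.

Sharper peaks are no guarantee. The suspected cause is cross-linked protein eluting with the whey proteins, and UHPLC still separates on the same principle.

1. I'll run the rig with the enzyme pump off first, collecting from every port. Each treated sample then has a partner with the same milk and residence time.
2. I'll give both sets 30 minutes at 63 °C, and save enzyme-free milk without that step to check the heating itself.
3. I'll load each pair in adjacent lanes, in equal amounts, on non-reducing 4–20% SDS-PAGE with milk protein standards. The whey monomer bands within each pair are my main evidence.
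4. As a reference, I'll include a bench series at 0, 1, 2 and 3 U/g, held for 30 minutes at 50 °C and inactivated alike. It will check that my gel can reveal the expected fading.
5. Before calling any change cross-linking, I'll test 2 U/g of previously inactivated enzyme by chromatography and gel, and run reduced samples to examine disulfide aggregation.

The UHPLC can still follow casein monomers. If the engineers want percentage whey retention, calibrated densitometry will be my first attempt. I'll recommend the longest time up to which the whey bands match their controls, and if they already fade at 10 minutes, I'll report that no tested time qualifies.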